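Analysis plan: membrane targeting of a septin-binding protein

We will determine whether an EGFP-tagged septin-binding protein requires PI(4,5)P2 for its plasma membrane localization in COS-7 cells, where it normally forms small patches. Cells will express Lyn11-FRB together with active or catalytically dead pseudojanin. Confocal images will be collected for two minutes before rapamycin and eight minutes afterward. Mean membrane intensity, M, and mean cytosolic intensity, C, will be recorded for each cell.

1. Baseline comparison. The first analysis will ask whether Lyn11-FRB itself lowers localization. The dead-enzyme group cannot reveal this because it also contains the anchor, and pre-rapamycin normalization makes any baseline 100%. We will therefore image protein alone, protein with anchor and the complete system, matched for expression, total DNA and time since transfection. Free EGFP will be imaged separately. Lipid reporters will have their own wells because they too can displace the protein.

2. Outcome measure. We will calculate L = 100 × M/(M + C) and compare conditions without normalization. We will also record whether the patches retain their usual appearance.

3. Available range. The normalized signal expected after total release is 100 × L(EGFP)/L(baseline). This level will be drawn on every time course, because a baseline near the floor makes total release look slight.

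4. Decision rule. If localization is unchanged by the anchor and well above the floor, normalized active and dead traces will be interpreted as a test of retention over minutes. If it is reduced, we will try less anchor or another tether. A revised system will be accepted only if baseline localization recovers and rapamycin still releases the PI(4,5)P2 reporter. Reporter release alone will not suffice.

5. Anchor-free confirmation. Any weak or negative response will be retested by co-expressing constitutively active 5-phosphatase IV for approximately 14 hours. Comparators will be inactive enzyme and protein alone. A PI(4,5)P2 reporter must leave the membrane and a phosphatidylserine reporter must stay.

6. Interpretation. Loss specific to the active constitutive enzyme will count as support for lipid dependence, whether through recruitment, assembly or indirect effects of long depletion. Direct binding will be tested on PI(4,5)P2 vesicles with and without phosphatidylserine, which can strengthen binding.

7. Limits. Evidence for anchor interference is narrow, and its mechanism and usual size are unknown. We will not assume it explains a negative acute result, since oligomerization or membrane insertion could do so too.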